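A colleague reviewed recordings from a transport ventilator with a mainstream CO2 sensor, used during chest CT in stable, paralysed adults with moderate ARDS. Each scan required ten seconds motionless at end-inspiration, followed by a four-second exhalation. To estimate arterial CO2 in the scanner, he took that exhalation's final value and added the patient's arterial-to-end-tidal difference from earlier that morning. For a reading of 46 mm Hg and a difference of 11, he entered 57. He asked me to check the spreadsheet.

The added difference should come out. It assumes that fixed dead space dilutes the breath after the scan as much as any other. However, a 10-second inspiratory hold and a 4-second expiration already eliminate the average gap, probably through gas mixing, movement towards venous PCO2 and fuller emptying. Those processes occur in the lung, so they should apply with this equipment too.

He should first confirm both timings on each trace and discard breaths with no plateau or with signs of effort. He should then use the end of the first exhalation as the estimate, noting that it averages 1–2 mm Hg above arterial PCO2, with a standard deviation around 3. His reading of 46 points to about 44–45, plausibly 38–51. Entering 57 asserts marked hypercapnia that the recording does not support, although mild hypercapnia remains possible.

Validation is sparse, so he should check this sensor against any arterial samples drawn just before a scan. Decisions needing tight CO2 control still require blood gases.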